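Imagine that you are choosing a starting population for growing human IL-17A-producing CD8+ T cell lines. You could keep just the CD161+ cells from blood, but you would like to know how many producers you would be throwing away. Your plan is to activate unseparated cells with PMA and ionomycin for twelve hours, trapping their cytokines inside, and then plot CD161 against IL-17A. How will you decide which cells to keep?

You will be tempted to count the producers in the CD161-negative quadrant as your losses. But this activation lowers the fraction of cells showing surface CD161. Some of those apparent negatives may be cells your selection would have kept.

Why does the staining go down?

We don't know for certain. The cells may pull CD161 inside. Adding the antibody after permeabilization does reveal more positives, although there is very little evidence on this, and the extra signal could also be stored protein, newly trapped protein or nonspecific binding.

For a simple frequency, you would test both staining orders on activated and resting cells from one donor. You would keep surface staining if it held steady. If it fell, you would accept the later stain only if it recovered signal and reduced the gap with clean negatives, calling it combined surface and intracellular CD161. Otherwise you would measure before activation.

Our choice, though, depends on each cell's starting identity. So sort CD161+ and CD161-negative cells first, stimulate them separately, and choose by counting the IL-17A producers each fraction supplies.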